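Measures meant to abolish something often leave enough behind to spoil a baseline.

In speech research, software set to cancel vowel variation can leave much of it in the headphones, probably because tracking and filtering are imperfect. Only measuring the delivered sound reveals how far it is from zero.

In enzymology, the standard inactivating substitution can leave an atypical kinase substantially active, possibly because its core is unusually rigid. Comparing it with a mock preparation, which contains no added enzyme, exposes the remainder.

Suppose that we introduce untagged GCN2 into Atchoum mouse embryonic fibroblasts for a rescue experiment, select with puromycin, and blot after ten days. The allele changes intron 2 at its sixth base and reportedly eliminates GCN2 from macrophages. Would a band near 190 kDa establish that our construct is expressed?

The host is another unverified zero. Its splice defect, like the software setting or the kinase substitution, need not be complete, so we could credit a silent construct with the cell's own protein.

Atchoum fibroblasts make GCN2 even without stimulation, probably through residual productive splicing. The band alone would therefore prove nothing about the construct.

1. Run untransfected Atchoum, wild-type and validated exon 12 deletion fibroblasts on one membrane.
2. Probe for total GCN2, since absent phosphorylation does not mean absent protein.
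3. Read an Atchoum band that the deletion lacks as endogenous GCN2.
4. Perform the rescue in deletion cells, beside an empty-vector control.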